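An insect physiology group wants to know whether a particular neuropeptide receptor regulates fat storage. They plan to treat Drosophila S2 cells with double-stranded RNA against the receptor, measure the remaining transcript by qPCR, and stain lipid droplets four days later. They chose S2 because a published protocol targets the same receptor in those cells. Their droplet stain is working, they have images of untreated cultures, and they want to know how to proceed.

RNA interference acts on existing transcripts, so its usefulness depends on the starting supply. A protocol shows only that someone targeted the gene.

Sequencing lets us estimate that supply. A library samples fragments of the cells' RNA. If a gene contributes a fraction p of N protein-coding reads, its expected count is pN. Dividing by N removes sequencing depth, which gives parts per million = 1,000,000 × gene count / N.

At twenty million reads, one part per million corresponds to about twenty reads. A zero is then hard to blame on sampling, whereas a shallow library could easily miss the gene. Check that modestly expressed genes such as Tbp are well detected. Longer transcripts yield more fragments, so compare only orders of magnitude.

The group should apply this calculation to untreated S2 samples from several unrelated projects, which were not selected for any receptor result. Agreement below roughly one part per million argues for another line. Because this threshold is approximate and stocks vary, they should begin only after confirming expression in their own cultures.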